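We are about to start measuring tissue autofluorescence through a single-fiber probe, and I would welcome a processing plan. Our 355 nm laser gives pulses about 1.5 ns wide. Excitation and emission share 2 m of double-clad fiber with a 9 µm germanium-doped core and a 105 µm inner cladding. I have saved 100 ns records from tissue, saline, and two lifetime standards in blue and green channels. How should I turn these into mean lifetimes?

The usual approach is to filter out the laser and take the centroid of the entire record. Here that gives lifetimes that are too short, because the fiber fluoresces in the same bands as tissue and its light reaches the detector first.

That head start also provides the remedy. When you launch into the cladding, the background arises mainly at the launch end, probably because core light is absorbed quickly and cladding light has little overlap with the core. Tissue emission follows after Δt = 2nL/c, where n is the group index, L the length, and c the speed of light. Your 2 m gives about 20 ns. Left in, a burst making up 5% of the signal would take roughly 1 ns off your answer.

1. Align the beam into the inner cladding with minimal core coupling, and make sure the burst does not saturate the detector.
2. Plot saline and tissue together. Look for a shared early peak, a dip toward baseline, and a tissue-only peak about 20 ns after the first.
3. Start your analysis window in the dip, ahead of the entire second rise. End it after five to seven lifetimes of decay.
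4. Remove the constant baseline and calculate C = ΣtI(t)/ΣI(t), using only the signal I(t) within that window.
5. Process one standard identically. In each channel, t₀ is its centroid minus its known lifetime.
6. Report τ = C − t₀. This is an intensity-weighted mean and is fairly insensitive to modal dispersion.
7. Confirm that saline is flat within the window, that τ holds steady as you move the probe back, and that your other standard gives its accepted value.

Evidence for this separation comes from little beyond one setup, so step 2 is essential. If the burst's tail reaches the window, add fiber or subtract the saline trace. Slow detectors can blur the peaks together, and no window will exclude fluorescent glue or sheathing at the tip.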